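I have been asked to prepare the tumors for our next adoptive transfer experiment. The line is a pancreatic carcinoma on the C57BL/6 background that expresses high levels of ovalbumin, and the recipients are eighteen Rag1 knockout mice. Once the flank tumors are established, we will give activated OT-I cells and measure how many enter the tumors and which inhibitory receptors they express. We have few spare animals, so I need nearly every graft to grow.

The Rag1 knockout hosts settle the design, because they have no mature T or B cells. With this much ovalbumin in wild-type mice, I would worry about endogenous CD8 cells destroying the grafts early. There I would consider 200 µg of depleting anti-CD8, given once intraperitoneally at inoculation. It can allow tumors in all the animals, and host CD8 cells return in abundance, with exhaustion markers, after roughly three weeks. For therapy work I would then need undepleted treated controls and a CD103 stain, since blocking the implantation response can prevent cures by radiation plus anti-CTLA4, although a start three weeks after depletion has not been tested.

My recipients cannot mount that early response. The antibody would offer no benefit, and any that lingered could remove the OT-I cells. I will implant in the ordinary way.

1. I will confirm the mouse genotypes and check the line's viability and ovalbumin expression.
2. I will inject our standard cell dose subcutaneously, with no antibody.
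3. I will take caliper readings three times a week and follow our humane endpoints. If grafts fail, I will look first at cell handling and injection technique.
4. When the tumors reach our planned starting size, I will randomize the mice to OT-I cells or vehicle, balancing tumor volume between groups.
5. I will give each transfer recipient the same number of activated cells intravenously, all from one preparation.
6. On a fixed day after transfer, I will weigh and dissociate the tumors, count OT-I cells per gram and stain for PD-1, LAG-3, TIGIT and CD39.
7. I will also measure interferon gamma after peptide stimulation, because cells carrying inhibitory receptors may still work.

My report will make clear that the findings describe transferred cells in hosts without their own adaptive immunity.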